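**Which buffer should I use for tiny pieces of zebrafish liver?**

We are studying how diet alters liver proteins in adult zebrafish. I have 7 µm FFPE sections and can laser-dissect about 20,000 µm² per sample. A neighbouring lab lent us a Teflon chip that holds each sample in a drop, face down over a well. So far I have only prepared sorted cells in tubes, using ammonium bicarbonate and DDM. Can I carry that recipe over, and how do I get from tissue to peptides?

**Best answer:** Start with 25 mM triethylammonium bicarbonate (TEAB) in water and no DDM. Detergent helps in your tubes by keeping protein off the plastic. A drop touching a small patch of Teflon probably needs little protection, and identifications tend to slip as DDM increases. It also weakens the surface tension supporting the drop, although adding it after heating does not avoid the penalty. Dilute TEAB should also give somewhat more identifications than ammonium bicarbonate.

1. Put 13 µL of buffer on each sample. If you cut directly into buffer, use 15 µL and finish within 40 minutes, since uncovered drops lose around 0.13 µL a minute.
2. Turn the chip over onto a prechilled 96-well plate. The enclosed wells become humid and slow evaporation.
3. Give it 40 minutes on a 90 °C block with the block lid off, followed by five minutes of cooling. The drops should still hang and be only about 1 µL smaller.
4. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL. Use 5 ng/µL if you ever work with five cells or fewer.
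5. Incubate the suspended drops for an hour at 37 °C. Do not move digestion onto the C18 tip, or expect roughly half as many identifications.
6. Acidify with 1 µL of 10% formic acid, then centrifuge into conditioned C18 tips for one minute at 800 × g.
7. After LC-MS, search with fixed cysteine alkylation switched off.

Process reagent and empty-membrane blanks too, as these can return hundreds of protein groups.

Support for omitting DDM is limited and varies by lab, so confirm it in fish liver. Try 0%, 0.02% and 0.1% on at least five matched regions apiece. Search each condition alone, then compare identifications, coefficients of variation and missed cleavages. If membrane proteins matter, count them separately, because a trace of DDM can raise their share while lowering the total. Keep using DDM for your tube preparations.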